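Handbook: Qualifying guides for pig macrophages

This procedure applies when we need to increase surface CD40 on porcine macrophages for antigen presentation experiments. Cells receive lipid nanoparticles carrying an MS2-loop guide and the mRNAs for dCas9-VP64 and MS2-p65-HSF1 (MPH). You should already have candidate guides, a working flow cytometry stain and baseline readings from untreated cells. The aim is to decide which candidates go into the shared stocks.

Settle the MPH amount before scoring candidates. Surplus MPH can drive transcription without a targeting guide, so an equal-mass mixture may pass a useless candidate.

1. Formulate each RNA in its own particles, because diluting a combined preparation leaves its proportions unchanged.
2. Per 100,000 cells, start with 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide, roughly 0.8 : 0.00625 : 1. Support for this ratio is narrow and comes from T cell lines, so macrophages need their own check.
3. Vary only MPH, covering zero and 0.1 to 100 ng. The range is wide because a severalfold cut from equal masses can leave a large excess.
4. Pair your best candidate with a scrambled MS2-loop guide at each dose. Untreated cells cannot expose activation caused by MPH.
5. Calculate targeting minus scrambled percent CD40-high. Adopt the smallest dose that gives nearly the largest gap with scrambled cells near baseline, since only that gap reflects targeting.
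6. Package the RNAs together, titrate total dose and retest the control, because formulation can change delivery. If background returns, lower MPH first and test it alone.
7. Rank the candidates under these conditions.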